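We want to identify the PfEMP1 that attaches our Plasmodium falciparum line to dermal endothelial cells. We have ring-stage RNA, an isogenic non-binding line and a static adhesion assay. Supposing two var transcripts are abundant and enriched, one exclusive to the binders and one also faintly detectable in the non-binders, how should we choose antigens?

Be careful about making a clean negative control an entry requirement, because real cases sometimes fail such tests before anyone examines them. Drug-site mappers who insist that excess drug block a light-activated probe can reject true sites, possibly because the probe binds more tightly.

Insisting on silence in your non-binders could likewise remove the adhesin and leave you studying a bystander. In rosetting parasites, an exclusive variant can stain almost all mature infected cells yet be a passenger, apparently sharing the surface with the adhesin. For endothelial binding, that is only a suspicion.

Settle it by expressing the likely binding domains of both variants together. Test each on endothelial cells, raise IgG against each, and compare adhesion blocking against irrelevant IgG. Choose the variant for which binding, blocking and staining agree.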